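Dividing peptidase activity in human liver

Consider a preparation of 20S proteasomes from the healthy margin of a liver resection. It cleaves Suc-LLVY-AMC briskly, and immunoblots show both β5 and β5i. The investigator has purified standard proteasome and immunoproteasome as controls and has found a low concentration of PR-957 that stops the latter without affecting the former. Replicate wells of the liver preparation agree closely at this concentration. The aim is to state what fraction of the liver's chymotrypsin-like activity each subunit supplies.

The two controls omit the particle that should set the dose. Liver contains intermediate proteasomes, and the β1–β2–β5i form needs more PR-957 than either β1i–β2–β5i or immunoproteasome. Whatever survives is mistaken for β5. If this form supplied a fifth of the activity and were half blocked, β5i would be understated by ten percentage points in every replicate.

Obtain both intermediates, and titrate all four subtypes and the sample from 10 nM to 10 µM under matched conditions. The sensitivity difference rests on limited evidence from engineered cells, so these curves also test it. Choose a concentration that fully blocks β1–β2–β5i while sparing standard proteasome or, failing that, the one that best separates them.

With I = 1 − treated rate/vehicle rate, the activity share is f = (I_sample − I_standard)/(I_reference − I_standard). Immunoproteasome as the reference gives the lower estimate, and β1–β2–β5i gives the upper. Without that intermediate, use the highest dose that spares standard proteasome and report a lower bound. Before calling the remainder β5, check whether β5i immunodepletion reduces it.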